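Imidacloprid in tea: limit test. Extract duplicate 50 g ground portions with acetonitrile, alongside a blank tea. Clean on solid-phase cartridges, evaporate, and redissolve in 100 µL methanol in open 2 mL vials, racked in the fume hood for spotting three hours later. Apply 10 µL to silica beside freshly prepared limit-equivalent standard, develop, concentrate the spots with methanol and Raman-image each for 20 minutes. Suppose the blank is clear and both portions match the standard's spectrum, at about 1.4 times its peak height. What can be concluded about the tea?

The matching spectra and clear blank support the presence of imidacloprid. Comparison with the limit, however, assumes that each extract is still 100 µL when spotted.

Little imidacloprid should degrade in three hours, but methanol is volatile and the vials are open in moving air. Losing only about 30 µL would raise the concentration 1.4-fold, and a loss of that size or considerably more is plausible. If half the solvent evaporated, tea at 70% of the limit would give roughly the observed signal. The fresh standard has undergone no such concentration. The duplicates would evaporate similarly, so their agreement offers no protection, and a clean blank would remain clear.

Repeat with the extracts redissolved immediately before spotting, or held in tightly capped low-volume vials, preferably alongside blank tea spiked at the limit and processed identically.

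The tea contains imidacloprid, but this run does not establish that it exceeds the limit.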